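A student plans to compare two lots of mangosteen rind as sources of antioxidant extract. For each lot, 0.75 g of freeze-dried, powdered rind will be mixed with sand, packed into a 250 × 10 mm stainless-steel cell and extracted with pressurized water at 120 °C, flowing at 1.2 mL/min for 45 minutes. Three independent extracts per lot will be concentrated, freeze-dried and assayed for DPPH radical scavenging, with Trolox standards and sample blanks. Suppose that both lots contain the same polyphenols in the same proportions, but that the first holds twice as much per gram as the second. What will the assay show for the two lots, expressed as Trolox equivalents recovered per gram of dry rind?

The main thing that could spoil the proportionality is saturation of the water. Mangosteen's xanthones, such as α-mangostin, dissolve poorly even at 120 °C, so both lots could release similar amounts despite their different contents. To flatten the comparison, though, xanthones would have to supply much of the extract's DPPH activity. They are fairly weak scavengers in this assay, and most of the activity in a hot-water extract comes from procyanidins, epicatechin and other polar phenolics. You pass 54 mL through 0.75 g, so even a generous rough estimate of 100 mg of these gives only about 2 mg/mL, which hot water readily carries.

Heat damage and incomplete extraction could also cost some activity. However, the flow replaces the liquid in the packed cell several times, removing dissolved material within minutes, and such losses should take about the same fraction from each lot.

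Expect the first lot to give about twice the Trolox equivalents per gram of dry rind. Read both at dilutions within the linear Trolox range, then multiply activity per gram of extract by extract yield per gram of rind.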